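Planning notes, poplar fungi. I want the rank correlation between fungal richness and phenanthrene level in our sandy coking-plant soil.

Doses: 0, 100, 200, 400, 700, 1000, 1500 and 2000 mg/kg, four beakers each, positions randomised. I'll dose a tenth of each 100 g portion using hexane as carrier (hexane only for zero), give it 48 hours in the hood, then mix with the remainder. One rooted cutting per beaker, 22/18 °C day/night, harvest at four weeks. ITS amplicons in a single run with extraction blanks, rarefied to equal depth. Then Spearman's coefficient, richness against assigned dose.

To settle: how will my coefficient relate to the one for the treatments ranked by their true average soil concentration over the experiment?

Spearman's coefficient uses only order, so I need to ask whether any loss of phenanthrene could make two treatments swap places.

Starting with the stock, some could remain undissolved or crystallise on the glass as the hexane dries. Dissolving it fully and mixing in the remaining soil in the same vessel takes care of most of that. A little will evaporate in the hood, but phenanthrene is far less volatile than hexane, and I wouldn't expect 48 hours to remove much of a 10 to 200 mg dose. Mixing then adds the coking soil's own phenanthrene, which raises every treatment equally if the batch is homogenised.

During growth, some will sorb to organic matter, where it still counts as soil concentration. Very little will enter the cutting or move with water, given a solubility of roughly 1 mg/L. Microbial conversion to metabolites, biomass and carbon dioxide is my main concern, since this soil probably holds adapted degraders. Could that reverse the order? Even for the closest pair by ratio, 1500 and 2000 mg/kg, the higher dose would need a retained fraction a quarter smaller than its neighbour's, averaged over the month. Degradation limited by dissolution or microbial capacity should instead remove proportionally more from the low doses. Even if those approach background by harvest, their early exposure keeps their averages in order.

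I therefore expect my coefficient to be identical to the one for treatments ranked by true average concentration. The added phenanthrene will fall below nominal, perhaps substantially, but the ranks entering the calculation will be the same.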